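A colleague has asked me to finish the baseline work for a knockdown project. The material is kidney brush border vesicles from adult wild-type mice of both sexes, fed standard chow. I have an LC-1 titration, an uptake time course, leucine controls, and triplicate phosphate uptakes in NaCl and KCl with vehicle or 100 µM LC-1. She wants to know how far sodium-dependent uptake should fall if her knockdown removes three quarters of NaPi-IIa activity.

The usual calculation treats everything LC-1 inhibits as NaPi-IIa, and its weakness is that LC-1 also blocks NaPi-IIb and NaPi-IIc. That matters wherever those two carry appreciable phosphate. In human kidney vesicles, they would add some 20–40 percentage points to my estimate, and I would need a selective inhibitor such as BAY-767 alongside LC-1.

These vesicles are from adult mice, where NaPi-IIb/c contributes almost nothing. The two inhibitors should give nearly the same answer, so I can use the data I have in the ordinary way.

First, I'll confirm from the time course that the readings fall in the linear phase. Ten seconds at 25°C and pH 7.4 is normally suitable. I'll also check that all tubes contained the same 1% DMSO.

Second, I'll look for a plateau in the titration. LC-1 won't dissolve beyond 100 µM, and incomplete block would make me underestimate NaPi-IIa.

Third, I'll make sure LC-1 left both sodium-dependent leucine uptake and phosphate uptake in KCl unchanged. A shift in either would suggest a nonspecific effect on the vesicles.

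Fourth, I'll average the triplicates and subtract KCl from NaCl within each treatment, calling the vehicle result V and the LC-1 result P.

Fifth, I'll calculate 100 × (V − P)/V for each preparation, summarizing males and females separately. This is total SLC34 activity, which in these animals is effectively the NaPi-IIa share. I expect it to be near 80%.

Finally, I'll multiply each share by 0.75. If the share is about 80%, her knockdown should reduce sodium-dependent vesicle uptake by about 60%. I'll send her the estimate from the actual readings, with the spread between preparations, and explain that it assumes the other transporters don't compensate. No further inhibitor experiment is needed.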